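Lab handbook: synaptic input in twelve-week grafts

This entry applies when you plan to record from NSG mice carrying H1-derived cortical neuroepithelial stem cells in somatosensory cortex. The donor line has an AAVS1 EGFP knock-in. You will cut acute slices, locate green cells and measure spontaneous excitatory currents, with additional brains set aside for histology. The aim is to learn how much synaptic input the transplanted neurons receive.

Define graft neurons by STEM121 and MAP2 staining, and apply your recording results only to EGFP-positive neurons. Some human neurons in these grafts are dim or dark despite the knock-in, so green targeting misses them. This is a qualitative histological observation, with no tally behind it.

1. Include Alexa Fluor 594 in the pipette, so you can relocate each cell after fixation and confirm it is human with STEM121.
2. Block 18 µm sections from the histology brains in 10% goat serum, 0.5% BSA and 0.3% Triton, to reduce background and admit antibodies.
3. Apply STEM121 and MAP2 primaries overnight at 4 °C. Together they identify human neurons without relying on EGFP.
4. Apply secondaries for 1 hour at room temperature, avoiding green fluorophores so that native EGFP stays readable.
5. Look for double-positive cells with weak or absent EGFP, since these are the neurons your pipette skips.
6. Label the current frequencies "synaptic input to EGFP-positive neurons", because staining afterward cannot change which cells you sampled.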